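Living things often respond less to a repeated or prolonged challenge than to a new one. Poorly coordinated mutant mice, for example, can balance on a rotating rod as long as normal mice after earlier sessions. Practice possibly lets them compensate, and training everyone equally is no cure, since genotypes can gain unequally.

Similarly, yeast cultures given fluconazole with cyclosporin A decline for a day but regrow by the third, for unknown reasons. Another drug pairing keeps counts down, despite similar early killing. For mice and yeast alike, the ranking depends on how much exposure precedes the reading.

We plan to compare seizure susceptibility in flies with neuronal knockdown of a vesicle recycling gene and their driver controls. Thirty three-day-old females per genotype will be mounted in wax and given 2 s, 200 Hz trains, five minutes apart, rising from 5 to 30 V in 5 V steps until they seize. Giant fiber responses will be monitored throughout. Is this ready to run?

Each fly reaches the strong trains with a history of weak ones, and such a history can blunt a response. The lower rungs correspond to rod practice, and the top rung to the third-day count. Identical ladders may thus affect the genotypes differently, making an ordinarily susceptible knockdown look resistant. A culture can be counted both early and late, but a fly has only one first exposure, so we need separate animals.

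Subthreshold trains can apparently protect against later seizures despite five-minute rests, by an untested mechanism. Failure to seize does not establish a threshold above 30 V. Amend the plan before starting:

1. Randomly split each genotype between the planned ladder and one of 20, 25 and 30 V, checking that 20 V comfortably exceeds typical responder thresholds.
2. Keep trains and rests identical, and stop at the first seizure.
3. Compare the fractions seizing within each arm by Fisher's exact test.
4. Take resistance in both arms as support for lower susceptibility, and resistance confined to the low start as a sign of stimulation history.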